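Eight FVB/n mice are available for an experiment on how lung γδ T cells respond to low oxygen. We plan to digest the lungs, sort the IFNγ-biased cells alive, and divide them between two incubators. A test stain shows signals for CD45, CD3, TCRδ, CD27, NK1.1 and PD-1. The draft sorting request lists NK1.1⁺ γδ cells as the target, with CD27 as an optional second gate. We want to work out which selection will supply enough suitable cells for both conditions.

The decisive detail is the FVB/n background. NK1.1 favors CD27⁺, IFNγ-biased γδ cells in C57BL/6J, but in FVB/n it favors CD27⁻, IL-17-biased cells, particularly lung Vγ6⁺ cells. The right gate follows from counting what enters the tube.

Let N be the number of γδ cells and p the fraction that are CD27⁺. Let a and b be the fractions of CD27⁺ and CD27⁻ cells that pass an NK1.1 gate. That gate collects Npa cells of the desired subset and N(1 − p)b others, giving:

CD27⁺ share = pa / [pa + (1 − p)b].

This exceeds p only when a exceeds b. In FVB/n lung, expect b to be larger. Moreover, p is already below one half, with Vγ6⁺ cells forming the largest subset. The drafted sort would therefore probably deliver mostly IL-17-biased cells.

Requiring both markers yields Npa cells, whereas CD27 alone yields Np. At roughly 5,000 sorted γδ cells per lung, eight lungs provide about 40,000, of which only a minority are CD27⁺. The second gate shrinks that supply and may preferentially retain stray Vγ6⁺ cells. No compensating benefit is established, since it is unknown whether NK1.1 predicts IFNγ secretion among FVB/n CD27⁺ cells.

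The request should be rewritten as follows.

1. Pool the lungs and identify viable, single CD45⁺ CD3⁺ TCRδ⁺ lymphocytes.
2. Define CD27 positivity with a fluorescence-minus-one tube, and inspect NK1.1 against CD27 to confirm the pattern locally.
3. Sort all CD27⁺ cells, retaining CD27⁻ cells for comparison.
4. Verify that few collected CD27⁺ cells have the CD3-bright, PD-1-high appearance of Vγ6⁺ cells.
5. Expose an aliquot of each fraction to PMA, ionomycin and brefeldin A for three hours, then measure IFNγ and IL-17A by intracellular staining. This matters because the equation counts CD27⁺ cells, which only approximate the cytokine producers.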